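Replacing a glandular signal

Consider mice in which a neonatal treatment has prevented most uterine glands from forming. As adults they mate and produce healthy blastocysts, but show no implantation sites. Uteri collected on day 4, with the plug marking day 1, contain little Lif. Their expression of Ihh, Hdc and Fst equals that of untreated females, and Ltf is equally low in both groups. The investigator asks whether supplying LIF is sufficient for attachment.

LIF triggers attachment only in a uterus that progesterone has primed. Where gland deficiency is combined with a weak progesterone response, priming can finish late. An injection on day 4 may then fail even though one on day 5 would work. The warning sign is low expression of progesterone targets together with high expression of the estrogen target Ltf. Normal serum hormones alone cannot exclude such a delay.

In these females, the tissue markers are already at control levels on day 4. Priming is on schedule, and LIF should be supplied at the time of its natural pulse.

Inject recombinant LIF intraperitoneally on day 4, and give a second group of gland-deficient females vehicle. On day 5, inject blue dye intravenously and collect both groups along with normal pregnant controls. Count the bands, confirm attachment by COX2 staining around embryos, and flush horns without bands to check that blastocysts were present. Attachment clearly above the vehicle level answers the question, although it does not show that these pregnancies can reach term.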